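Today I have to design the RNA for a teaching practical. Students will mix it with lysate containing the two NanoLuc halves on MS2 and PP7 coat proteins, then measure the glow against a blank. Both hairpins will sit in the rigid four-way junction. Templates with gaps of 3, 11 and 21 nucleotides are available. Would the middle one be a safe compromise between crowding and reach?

The middle one is the worst pick. In this scaffold in lysate, 11 nucleotides gives no signal, whereas 3 glows strongly and 21 brings some light back. I can't choose by distance. The halves probably face apart at 11, but faulty folding could also explain it.

If we ever alter the reporter, junction or gap, I'll compare a spacer series at matched RNA amounts and let brightness decide. For this class I'll use M-3-P, keeping MS2 before the 3-nucleotide spacer and PP7 after it, with SmBiT on the MS2 coat protein and LgBiT on its PP7 partner.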